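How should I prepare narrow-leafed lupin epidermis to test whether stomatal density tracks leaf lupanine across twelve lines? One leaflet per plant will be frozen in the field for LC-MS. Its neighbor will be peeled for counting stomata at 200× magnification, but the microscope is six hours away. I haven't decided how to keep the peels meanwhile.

Best answer: Holding a separated tissue for hours raises the question of whether it still represents the plant. Lupin peels lose nearly all their alkaloids over such a period in medium, for unknown reasons, which is why anyone locating alkaloid synthesis should label whole leaves and peel at harvest.

That loss can only mislead you if your answer depends on the peel's alkaloids, though. Your lupanine values come from frozen leaflets. The peels supply only a count of structures outlined by cell walls, which stay in place even if the cells empty.

Keep them wet in the ordinary way, in labeled tubes of buffer. Mount them flat, count several fields per peel, and plot each plant's mean against its lupanine content.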